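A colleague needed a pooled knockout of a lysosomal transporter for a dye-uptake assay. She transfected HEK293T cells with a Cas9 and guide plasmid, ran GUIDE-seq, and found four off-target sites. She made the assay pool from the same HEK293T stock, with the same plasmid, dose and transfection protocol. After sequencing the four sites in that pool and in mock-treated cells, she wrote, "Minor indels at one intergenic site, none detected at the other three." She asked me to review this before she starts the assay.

First compare the system used to find the sites with the one being used for the experiment. Here the cells, plasmid, dose and delivery all match. Trouble arises when hits from a plasmid-transfected line are taken as the worst case for primary cells given Cas9 ribonucleoprotein, where other sites may be edited and computationally predicted candidates need sequencing too. She has made no such change of system, so checking her hits is a reasonable screen for frequent off-target edits. Her note claims only what she measured, and she can start the assay.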